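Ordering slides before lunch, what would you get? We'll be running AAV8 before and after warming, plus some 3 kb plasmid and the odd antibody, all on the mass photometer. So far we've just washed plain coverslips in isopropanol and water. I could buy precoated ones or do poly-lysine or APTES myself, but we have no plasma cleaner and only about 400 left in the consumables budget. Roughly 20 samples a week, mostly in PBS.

I'd buy plain coverslips and a small bottle of 0.01% poly-L-lysine, and coat a few yourself for the plasmid. AAV8 and antibodies generally land well on clean bare glass in PBS, so your current wash covers most of the work. Only the DNA needs a positively charged surface.

Get a couple of hundred high-precision #1.5H coverslips in the size your instrument takes, usually 24 by 50 mm, and more gaskets if you're low. At six wells per slide, you'll use about six to eight slides a week including calibrants and repeats. The glass and poly-lysine should leave a good part of your 400, though check the gasket price before filling the basket.

To coat, sandwich about 7 µL of poly-lysine between two washed coverslips for 30 seconds, separate them, rinse well with ultrapure water and blow dry with filtered air or nitrogen. No plasma cleaner is needed. Mark the coated side, use them that day, and run a PBS blank, since poorly rinsed coating adds background. Start the plasmid at a few nanomolar in the drop. It weighs about 2 MDa, but DNA scatters differently from protein, so use a DNA ladder for calibration if you need an accurate size.

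I'd skip APTES, which is harder to get even without plasma activation. Precoated slides sold for mass photometry are worth it if the plasmid becomes a daily job or your own coating proves patchy, but ordinary microscopy ones may be too noisy.

Keep the warmed and unwarmed AAV8 on the same surface, because coatings change what lands and can skew the comparison. On bare glass, don't read broad counts below 2 MDa as fragments, since intact AAV8 can produce them, probably by briefly touching the surface. Heating above roughly 60°C makes capsids stick and can leave damaged samples looking cleaner, so check whether those counts track unbinding at negative masses. Warming can also release genomes, which bare glass may undercount, so run an extra pair on poly-lysine if you want to look for those, and confirm the peak with nuclease.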